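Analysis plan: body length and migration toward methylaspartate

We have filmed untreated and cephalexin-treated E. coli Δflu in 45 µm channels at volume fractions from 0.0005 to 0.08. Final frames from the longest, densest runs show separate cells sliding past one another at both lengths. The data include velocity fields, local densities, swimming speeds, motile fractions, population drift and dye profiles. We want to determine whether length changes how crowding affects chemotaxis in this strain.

We will compare the existing recordings as they stand. Length becomes confounded with adhesion when cephalexin promotes Antigen 43 clumping in dense suspensions. Our strain lacks the gene for that adhesin, and its cells remain separate under our most demanding conditions, so no further strain construction is needed.

1. We will match conditions by volume fraction at the imaging site, since migration redistributes cells, and verify the gradient from the dye profiles.
2. We will calculate E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), where ṽ is the Fourier-transformed velocity field and A is the imaged area. Collective amplitude will be E at the high-density peak position minus the corresponding dilute value.
3. We will divide drift by motile fraction and by the square of the swimming speed at that density. Each series will be normalized to its own dilute value, which removes differences between isolated cells.
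4. We will plot this coefficient against amplitude. If both lengths follow one curve, that will suggest that length affects the density dependence through collective flow.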